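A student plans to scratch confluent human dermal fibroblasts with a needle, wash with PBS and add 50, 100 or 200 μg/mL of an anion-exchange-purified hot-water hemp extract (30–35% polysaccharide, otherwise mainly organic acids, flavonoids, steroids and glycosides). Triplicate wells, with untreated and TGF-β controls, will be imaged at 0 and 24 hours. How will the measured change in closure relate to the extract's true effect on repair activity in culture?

The change in closure relative to untreated wells should be a fair estimate of the extract's effect on repair in culture, within the scatter of triplicate scratches. Could the extract kill enough cells to distort it? That would take substantial toxicity within a day, which is unlikely for a hot-water plant extract at 50–200 μg/mL. The polysaccharides are generally well tolerated, and the remainder, at most about 140 μg/mL, is spread across many compounds. Serious damage would also show as rounding and detachment in the same images. Measuring each scratch against its own starting area allows for differences in width, so faster closure indicates greater repair activity, mainly migration with some proliferation, with TGF-β as the benchmark.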